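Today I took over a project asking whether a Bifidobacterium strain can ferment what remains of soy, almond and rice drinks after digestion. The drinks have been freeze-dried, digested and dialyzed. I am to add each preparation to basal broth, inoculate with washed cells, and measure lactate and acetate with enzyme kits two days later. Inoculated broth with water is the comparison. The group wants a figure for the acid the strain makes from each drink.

My kits will count lactate and acetate regardless of where they came from. If either was in a drink or was released during digestion, some could have survived dialysis. A tube in which the strain did nothing would then still read above the water tube, and I would wrongly call that drink fermentable.

What I need is the rise within each tube. I will remove a portion the moment the cells are mixed in, centrifuge it promptly and freeze the supernatant. Every drink gets its own initial readings, as does a water control that I will put through digestion and dialysis. My figure will be the drink culture's final minus initial concentration, less the same difference for the control. I will present it as net production, alongside the initial values and the variation among replicates.

Support for this kind of carryover is slim and comes from stool cultures, so I should check my own material. I will assay each uninoculated digest and see whether its diluted concentration, plus the broth and inoculum contributions, matches my initial reading.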